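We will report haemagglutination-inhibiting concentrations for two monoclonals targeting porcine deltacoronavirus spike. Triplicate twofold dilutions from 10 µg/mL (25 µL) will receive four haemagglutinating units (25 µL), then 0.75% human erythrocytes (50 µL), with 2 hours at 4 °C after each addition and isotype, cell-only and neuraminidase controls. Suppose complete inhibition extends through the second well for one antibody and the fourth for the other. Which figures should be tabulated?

Taking your first well as 25 µL at 10 µg/mL, the series runs 10, 5, 2.5 and 1.25 µg/mL. The second well therefore holds 125 ng of antibody and the fourth about 31 ng. Adding antigen halves their concentrations to 2.5 and 0.625 µg/mL, and adding erythrocytes halves them again to 1.25 and about 0.31 µg/mL. The main risk is ambiguity, because 1.25 µg/mL could describe either antibody depending on which volume a reader assumes. Haemagglutination inhibition endpoints are conventionally expressed from the dilution series before antigen and cells are added.

Nothing is washed away, so the antibody remains free, binds spike or sticks to the plastic or cells. Adsorption would have to remove around half to shift an endpoint by a well, and about three quarters of one antibody selectively to create your difference. That is unlikely for two identically handled monoclonals. The cold incubations favour weak spike binding to sialic acid, and coronavirus spike has no neuraminidase activity to release the cells and mimic inhibition. Your controls cover nonspecific inhibition, settling and sialic acid dependence.

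Provided those controls behave, tabulate 5 µg/mL for the antibody inhibiting through well two and 1.25 µg/mL for the one inhibiting through well four. Label these as the lowest concentrations completely inhibiting four haemagglutinating units, before addition of antigen and erythrocytes. A footnote can give the final 100 µL equivalents of 1.25 and 0.31 µg/mL, respectively. On either basis, the second antibody is fourfold more potent in this assay, within the resolution of twofold dilutions.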